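An electrophysiologist would naturally assume that a mutation said to hold a channel's slow gate open removes that gate from the record. I read that in the chloride channel mutant Y512A it still closes often. Those closures get mistaken for the fast gate's, making that gate seem less often open than it is.

My other reading concerned bacteria that carry a jumping DNA element and a repressed gene for a hyperactive enzyme that mobilises it. They can dwindle over successive passages, probably because stray expression sets the element jumping early. In both cases something declared inactive seems to go on working enough to matter.

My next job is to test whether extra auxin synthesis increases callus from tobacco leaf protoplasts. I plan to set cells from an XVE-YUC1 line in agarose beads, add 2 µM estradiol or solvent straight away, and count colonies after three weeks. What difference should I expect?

The uninduced promoter is my supposedly quiet gate, and YUC1 my potent enzyme. In Arabidopsis its leak alone can increase callus, while strong induction loses the gain. I can only suspect this in tobacco, but if it holds, I'll see no difference or a decrease, and miss the benefit.

Unlike long channel closures, the leak's contribution can't be trimmed from my data afterwards. I need wild-type tobacco, compared directly with the line when untreated and at 0, 0.1 and 2 µM in equal solvent. A consequential leak should show as extra transcript and extra callus without estradiol. I'll also find when division begins and induce separate beads just beforehand, since that can beat induction at plating in Arabidopsis.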